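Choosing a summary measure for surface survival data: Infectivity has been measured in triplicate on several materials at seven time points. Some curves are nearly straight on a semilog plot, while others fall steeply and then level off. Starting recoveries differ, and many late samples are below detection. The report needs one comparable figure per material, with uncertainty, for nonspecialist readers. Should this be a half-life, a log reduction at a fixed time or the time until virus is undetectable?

Use log reduction at a fixed time, with a 95% confidence interval. It assumes no curve shape, adjusts for different starting recoveries and translates easily: 2 logs means 99% less infectious virus recovered. A single half-life misrepresents curves that level off, while time until undetectable depends on the starting amount, assay sensitivity and sampling schedule.

I would calculate it this way:

- Choose one sampled time for all materials, ideally a practically meaningful one, such as the interval between cleanings, when most are still measurable. Check whether neighboring times change the conclusions, and say so if they do.
- Subtract the mean log10 titer at that time from the same material's mean log10 starting recovery. State whether the baseline was taken before or after drying.
- For separate coupons, get the interval from a Welch t comparison of the two sets of log titers. If your triplicates are independent runs, calculate one reduction per run and use their mean plus or minus 4.30 standard errors. Triplicates from one run describe only that run's variation.
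- Where all replicates are undetectable, calculate the reduction to the detection limit and report it as "at least" that value. If only some are, use the limit for those samples and flag the result as a conservative bound, without an ordinary interval. Materials with only lower bounds cannot be ranked against each other.

If nondetects dominate every useful time, fit the curves by censored regression, using a Weibull or two-phase model to allow for tailing, and estimate the same fixed-time reduction from the fit. Half-lives are worth adding only for the straight curves, if someone needs decay rates for modeling.

For readers, show one dot and interval per material, with the axis labeled 90%, 99% and 99.9% reduction, and put the full curves in an appendix. Mark the materials that level off, so nobody assumes that 99% lost in one day means 99.99% in two.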